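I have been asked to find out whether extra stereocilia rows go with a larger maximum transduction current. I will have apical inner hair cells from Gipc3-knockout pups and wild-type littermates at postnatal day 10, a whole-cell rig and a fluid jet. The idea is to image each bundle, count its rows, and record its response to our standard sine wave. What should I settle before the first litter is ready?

I should record two identical bursts from every cell, with a step toward the tallest row between them. Our standard sine wave makes these knockouts look about as responsive as wild types, but the same cells give more current after that step. Plotting only the standard response against row count would leave out current that the cells can produce. Turning up the jet risks separating the rows and losing current, which would spoil both things I am measuring.

I will put a 10–15 µm tip 1–3 µm from the bundle and use three cycles at 40 Hz per burst. I will bring the drive up until the response peaks flatten, staying below the point where rows part, and then leave it fixed for both bursts. For the step size, my first attempt will be to begin low and work upward until the second response grows no further, with the bundle in view throughout. Wild types get the same treatment.

I also need to know that any increase belongs to the step, so I will mix in burst pairs with no step between them. A small test stimulus at the beginning and end will tell me whether I have changed the cell for good. If rows separate, everything recorded from then on is out. If the peaks stay rounded at the highest safe drive, I can only say that the maximum is at least that large.

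For each cell, I will average the first-burst responses and the second-burst responses separately. Dividing the second average by the first gives a gain that I can compare between genotypes.

So the figure will show both currents against row count, and I will program the burst, step and burst sequence before the pups are ready.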